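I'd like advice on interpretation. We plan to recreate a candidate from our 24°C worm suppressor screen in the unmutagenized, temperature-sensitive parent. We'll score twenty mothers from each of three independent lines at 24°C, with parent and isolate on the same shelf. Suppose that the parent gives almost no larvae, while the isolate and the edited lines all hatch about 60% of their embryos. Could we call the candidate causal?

Off-target editing is the usual objection, but agreement among three independent lines makes it very unlikely. A subtler issue is that you are testing a single change at a severity chosen for a whole selected genome. Responses too small to cross a threshold disappear, as when neurons seem to ignore stripes of a guidance protein until its concentration is raised. A recreated suppressor can similarly look inactive at the screening temperature, probably for want of helper variants, and show itself only when slightly cooler.

For that to mislead you, the edited embryos must fall short of survival. In your scenario they hatch as well as the isolate's, so the allele clears the threshold unaided. You could conclude that it is sufficient for the suppression at 24°C, with no need for a temperature series.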